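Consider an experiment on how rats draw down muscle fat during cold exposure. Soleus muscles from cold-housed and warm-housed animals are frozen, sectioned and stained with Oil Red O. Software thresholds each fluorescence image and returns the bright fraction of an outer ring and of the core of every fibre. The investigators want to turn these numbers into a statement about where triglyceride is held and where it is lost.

Repeat the measurement with BODIPY 493/503, or use electron microscopy, before interpreting location. The reason follows from how pixels are counted.

In any region, measured area is M = dT + B, where T is true droplet area, d is the fraction detected, and B is other material above threshold. Oil Red O's high background may lower d, while membrane staining may raise B in the ring. Extra ring signal makes storage look peripheral. If the core droplets that shrink are ones already hidden by background, M there scarcely changes as T falls. A general loss then looks peripheral. Averaging more animals reduces noise but leaves these biases intact.

Since M alone cannot separate the terms, change the stain. Mount both groups together, fix, label laminin and fibre type, apply BODIPY for 20 minutes in darkness, and image within a day. Compute 100 × stained area / region area with one threshold, try 2 µm and 5 µm rings, and test the region-by-temperature interaction.

These mechanisms are tentative and the evidence is sparse and human, so compare both dyes on adjacent rat sections.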